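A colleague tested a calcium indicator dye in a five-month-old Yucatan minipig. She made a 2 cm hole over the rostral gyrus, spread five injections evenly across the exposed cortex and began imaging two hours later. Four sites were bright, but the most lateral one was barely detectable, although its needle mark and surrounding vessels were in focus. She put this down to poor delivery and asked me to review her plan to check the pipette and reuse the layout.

Her plan is sound. Lateral sites become a concern when a young pig grows for weeks or months between injection and imaging, because the remodeling skull covers that side of the exposed cortex. Such experiments call for medial injections and a search beneath the lateral rim. She imaged after two hours, which allows no meaningful bone growth, and the faint site was in plain view. Moving the injections or removing bone would gain nothing. She should check the pipette for blockage, confirm the delivered volume and keep the even spacing.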